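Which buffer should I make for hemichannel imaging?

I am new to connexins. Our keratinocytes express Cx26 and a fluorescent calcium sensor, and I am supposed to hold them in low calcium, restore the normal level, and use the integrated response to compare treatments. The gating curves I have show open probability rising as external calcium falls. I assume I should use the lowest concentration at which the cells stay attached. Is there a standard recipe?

A good default is 60 µM Ca2+ for 15 minutes at room temperature, followed by 2 mM for a ten-minute recording.

Gating curves describe the channel, whereas your sensor reports everything the cell does with calcium. Expect a transient in the first 20 seconds and then a much broader rise that tops out around minute two or three. Your integral depends mainly on this second phase, which may come from IP3-dependent store release. At a starting level of 20 µM it can disappear altogether, leaving little signal for a treatment to reduce. Good attachment does not tell you whether it has survived.

This behavior has not been mapped across cell lines, so test a few concentrations on either side of 60 µM. At each, record fresh cultures with and without 100 µM flufenamic acid, finishing with about 0.4 µM ionomycin. Subtract baseline, scale to the ionomycin peak, and integrate from calcium restoration until just before ionomycin. Keep the condition with an intact second phase and the clearest blocker effect.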